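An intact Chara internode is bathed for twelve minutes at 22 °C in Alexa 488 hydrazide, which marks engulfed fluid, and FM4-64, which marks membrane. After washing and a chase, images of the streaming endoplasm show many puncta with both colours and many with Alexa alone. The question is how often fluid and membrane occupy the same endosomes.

Suppose every vesicle carries both fluid and membrane. Because the wall may retain dyes according to size and charge, let Alexa become plentiful at the plasma membrane at time a, and FM4-64 later, at b. Uptake runs steadily until a still later time T.

Ignoring fusion and washout, Alexa-positive vesicles form for T − a and double-labelled ones for T − b. Therefore:

F = double-labelled puncta / all Alexa-positive puncta = (T − b)/(T − a).

A lag covering a third of Alexa uptake thus leaves a third single-labelled without any sorting. If uptake instead starts after both dyes arrive, F approaches one.

Cold arranges this by reversibly halting endocytosis. Prechill for ten minutes, then give 2 mM Alexa and 10 µM FM4-64 together for 45 minutes on ice. Wash cold for ten minutes or more, warm for about 40, and score F per cell.

This simple model is unproven, so compare with warm loading at an equal chase. A rise towards one suggests a staining or detection effect. Otherwise, load longer until F levels off and check sensitivity before inferring sorting.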